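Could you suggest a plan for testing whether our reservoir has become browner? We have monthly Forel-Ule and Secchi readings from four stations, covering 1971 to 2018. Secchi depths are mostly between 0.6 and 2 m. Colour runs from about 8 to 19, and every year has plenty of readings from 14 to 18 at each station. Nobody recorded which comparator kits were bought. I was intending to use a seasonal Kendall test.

Your seasonal Kendall test is a sensible choice, and you can run it on the whole record.

With old colour data from turbid water, I first ask whether the crews had both parts of the scale. The Forel set covers classes 1-11 and the Ule set covers 12-21. If early crews carried only the first, brown water was logged as 11 or less, or left blank, and the arrival of the second set imitates browning. The sign is a run of years with many turbid samples but almost no readings of 12 or more.

You have plenty of readings from 14 to 18 in every year at every station. Those require the Ule set, so the missing purchase records give you no reason to exclude anything.

Make your usual checks for invalid values, duplicates and gaps. Run the test for each station with months as seasons, allowing for serial correlation and for the many ties that colour classes produce. Report the direction and size of any change with its uncertainty, and show the Secchi trend alongside it.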